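A hasty reader, seeing normal peaks of muscle calcium in a mutant worm, would declare its motor neurons healthy. Yet animals with severely reduced transmitter release can produce such peaks, probably because their muscles grow more excitable. The defect emerges as early fatigue during sustained stimulation. In general, the height of a final response is a poor guide to the strength of the step that drives it.

Consider a worked case.

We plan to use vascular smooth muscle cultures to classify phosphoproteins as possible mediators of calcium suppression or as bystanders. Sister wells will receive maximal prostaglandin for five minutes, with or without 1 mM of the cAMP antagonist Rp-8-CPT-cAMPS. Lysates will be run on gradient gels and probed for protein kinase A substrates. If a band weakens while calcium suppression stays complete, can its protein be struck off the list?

The classification treats a full-sized response as proof that everything it depends on is undiminished. But a necessary step can shrink considerably and still deliver enough. Phosphorylation here stands where transmitter release stood, and maximal suppression is the normal-looking peak. A true mediator could be discarded because its remaining phosphorylation suffices.

The match is one of pattern. These cells probably rely on a small saturated kinase pool, with no need for compensation, so the appropriate challenge is a weaker stimulus instead of a longer one.

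Keep the protein on the list. Blot and function have separate reserves, and partial band loss with intact maximal suppression is the expected result for an antagonist that abolishes analog-evoked phosphorylation. Confirm that block with 8-Br-cAMP, then collect matched prostaglandin curves for bands and calcium, with and without antagonist. Look for impaired suppression at submaximal doses, anticipating a rightward shift of about threefold.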